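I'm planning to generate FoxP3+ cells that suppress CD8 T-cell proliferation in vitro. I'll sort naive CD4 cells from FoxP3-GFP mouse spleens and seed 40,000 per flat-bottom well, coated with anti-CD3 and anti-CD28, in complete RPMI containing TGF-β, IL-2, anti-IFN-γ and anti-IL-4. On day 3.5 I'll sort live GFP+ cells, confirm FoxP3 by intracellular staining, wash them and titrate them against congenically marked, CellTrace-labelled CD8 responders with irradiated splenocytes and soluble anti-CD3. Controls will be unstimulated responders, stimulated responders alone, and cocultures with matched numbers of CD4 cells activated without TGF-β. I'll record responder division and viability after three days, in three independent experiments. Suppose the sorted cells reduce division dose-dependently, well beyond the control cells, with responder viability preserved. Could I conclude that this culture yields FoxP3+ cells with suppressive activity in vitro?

Reduced CD8 division can arise in several ways, so we need to see whether any could fool this particular comparison. The first is crowding, since activated CD4 blasts consume nutrients and compete for accessory cells. Matched numbers of cells activated without TGF-β impose a similar burden, and the sorted cells outperform them. Those controls might instead help responders by supplying IL-2, exaggerating the gap, but stimulated responders alone give us an independent baseline. Preserved viability argues against killing, and the congenic marker stops unlabelled CD4 cells from being counted as divided responders.

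Carryover deserves more thought, because only the test cells have seen added TGF-β, and the control culture cannot reveal it. However, sorting dilutes the medium enormously, washing dilutes it further, and receptor-bound cytokine is largely internalised. It is unlikely that enough would remain to restrain strongly stimulated responders for three days. The stimulating antibodies were plate-bound, so there are no beads to transfer, and the neutralising antibodies wash away with the medium.

We might also worry that the cells simply soak up IL-2 through CD25. That is itself a normal means of regulatory suppression, so it would explain the activity without undermining it. Likewise, induced cells can lose FoxP3 after restimulation, which would matter for a claim about a stable lineage or performance in an animal. Here we claim only that cells expressing FoxP3 when harvested suppress in culture. Starting from naive cells makes outgrowth of existing regulatory cells an unlikely main source, and intracellular staining confirms that GFP reflects the protein. We also need not show that FoxP3 itself causes the suppression.

Yes, with that result you could conclude that the culture yields FoxP3+ cells with suppressive activity in vitro, and I would go ahead as planned. I am confident that the risk of a misleading result is low, because the main alternatives are either covered by your controls, made improbable by sorting and washing, or outside the claim you are making.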